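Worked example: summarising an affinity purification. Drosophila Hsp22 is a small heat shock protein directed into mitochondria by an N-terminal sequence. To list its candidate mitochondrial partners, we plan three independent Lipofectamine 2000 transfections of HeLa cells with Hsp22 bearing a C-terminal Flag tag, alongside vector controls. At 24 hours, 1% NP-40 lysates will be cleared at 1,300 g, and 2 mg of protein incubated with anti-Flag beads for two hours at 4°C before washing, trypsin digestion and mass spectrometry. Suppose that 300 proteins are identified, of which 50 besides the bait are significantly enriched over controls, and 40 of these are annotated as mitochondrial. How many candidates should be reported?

Report 40 candidate mitochondrial partners, out of 50 significantly enriched proteins.

The 300 identifications are the starting list. Anti-Flag beads collect many proteins whether or not a bait is present, and the vector controls measure that background. Requiring significant enrichment across the three transfections leaves 50 proteins besides Hsp22. Because the aim is to list mitochondrial partners, the annotation then narrows these to 40, or 80% of the enriched set.

Could the Flag tag have kept Hsp22 out of mitochondria, so that it collected partners in the wrong compartment? That would be a real concern if the tag preceded or interrupted the targeting sequence, which has to be recognised by the import machinery. Here the sequence is at the N terminus, and the tag, only eight residues long, is at the opposite end. The targeting signal remains exposed, and its removal after import leaves the tag attached for capture.

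The results point the same way. Mitochondrial proteins make up roughly 5 to 10% of human proteins, and somewhat more of those readily detected in a lysate. A bait stranded in the cytosol would be expected to recover mainly cytosolic proteins, such as chaperones and degradation machinery. An enriched set that is 80% mitochondrial fits correct targeting well, so there is no reason to discount the list because of the tag.

The word "candidate" suits what affinity purification measures, which is recovery with the bait, either directly or as part of a larger complex. List the 40 with their fold enrichments and adjusted significance values, and give the other ten separately as enriched proteins without mitochondrial annotation.

The summary would read: "Of 300 proteins identified, 50 were significantly enriched with Hsp22-Flag over vector controls, including 40 annotated mitochondrial proteins that are candidate partners of Hsp22 in HeLa cells."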